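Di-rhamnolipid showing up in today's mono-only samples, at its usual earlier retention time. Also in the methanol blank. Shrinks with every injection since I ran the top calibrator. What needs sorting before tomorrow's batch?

This is carryover from the top calibrator, given that it appears in the blank and shrinks with each injection. Its normal retention time also fits real di-rhamnolipid, whereas a signal formed in the source would appear at another compound's retention time. The likeliest reservoir is the needle or seat, followed by the injection valve and then the guard or column.

I'd work through it in this order:

1. Run a fresh methanol blank from a new vial, since the old one may now be contaminated. Then run the gradient with the injector bypassed. A peak only with the injection points to the autosampler, while a peak in both points to the column or downstream plumbing.
2. Replace the needle wash with something stronger, such as equal parts isopropanol, acetonitrile, methanol and water. Leave out acid, which makes rhamnolipids stickier. Prime it, wash for 10 to 15 seconds before and after injection, and backflush the seat if possible.
3. Flush the column to waste with 95% acetonitrile or methanol for about 20 column volumes, removing any buffer first. If the column was the source, change the guard and extend the method's final wash to at least five column volumes.
4. Test the fix with the top calibrator followed by three blanks. A common limit is a first-blank peak no greater than 20% of the lowest calibrator's area. If it still fails, inspect or replace the needle seat and rotor seal.
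5. Order tomorrow's calibrators from low to high, followed by two blanks, and run mono-only samples before anything rich in di.

If you can't clear it tonight, lower the top calibrator, dilute strong samples into range and add as many blanks as your test showed were needed.

Reinject today's affected samples from fresh aliquots, along with any low calibrators or QCs that followed the top one. Don't subtract the blank, because the carryover differs in every injection.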